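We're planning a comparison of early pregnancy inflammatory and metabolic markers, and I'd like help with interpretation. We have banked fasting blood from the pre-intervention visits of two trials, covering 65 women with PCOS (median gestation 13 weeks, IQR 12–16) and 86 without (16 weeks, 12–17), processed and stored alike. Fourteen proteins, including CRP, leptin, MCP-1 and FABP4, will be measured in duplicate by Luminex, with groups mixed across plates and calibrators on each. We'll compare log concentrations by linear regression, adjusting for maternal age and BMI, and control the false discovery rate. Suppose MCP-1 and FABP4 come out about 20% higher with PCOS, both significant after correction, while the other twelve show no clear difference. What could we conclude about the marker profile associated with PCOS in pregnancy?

Luminex kits are generally validated on non-pregnant serum or plasma, and rely on samples behaving like the calibrators. Pregnancy changes lipids and binding proteins, which could alter recovery. However, both your groups are fasting, at a similar stage, handled alike and mixed across plates, so any such bias should largely cancel.

I also considered the earlier sampling in the PCOS group. To produce a 20% difference over three weeks, MCP-1 and FABP4 would have to fall by about 6% a week. Plasma expansion over that interval amounts to roughly 5–10% in total, and I wouldn't expect either marker to change as steeply as a placental hormone such as hCG. Timing could nudge the estimates but is unlikely to explain them. Your gestational ranges overlap well, so adding gestational age to the regression is an easy check.

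You could reasonably conclude that, in these trial populations, PCOS is associated with about 20% higher MCP-1 and FABP4 in early pregnancy after accounting for age and BMI. That fits modest differences in monocyte signalling and adipose metabolism, without establishing cause. Report the other twelve as showing no clear difference, with confidence intervals indicating how large an effect remains possible.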